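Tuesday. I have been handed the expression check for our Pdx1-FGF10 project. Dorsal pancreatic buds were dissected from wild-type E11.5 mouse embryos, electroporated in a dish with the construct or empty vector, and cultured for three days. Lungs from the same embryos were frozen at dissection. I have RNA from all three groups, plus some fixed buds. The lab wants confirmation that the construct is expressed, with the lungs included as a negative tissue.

The usual approach is to accept an organ outside the promoter's published domain as negative, and its flaw is that faint early activity can persist when the cargo maintains progenitors. In Pdx1-FGF10 transgenic embryos, lung is just such a site, apparently because FGF10 preserves its early Pdx1-expressing cells. With founders, I would expect about half to have malformed lungs and would sample every lobe.

That requires the construct to be in the lung, though. These embryos were wild type, and the DNA went only into pancreatic buds already in a dish. The frozen lungs never received it or shared medium with the cultures. They are valid negatives, and separating lobes would tell me nothing.

I will go ahead as requested. I will treat the RNA with DNase and run transgene-specific RT-PCR on all three groups, including reactions without reverse transcriptase to catch leftover plasmid. A housekeeping transcript will confirm usable RNA. Empty-vector buds provide the matched control. A band that depends on reverse transcription and appears only in construct-treated buds will confirm expression.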